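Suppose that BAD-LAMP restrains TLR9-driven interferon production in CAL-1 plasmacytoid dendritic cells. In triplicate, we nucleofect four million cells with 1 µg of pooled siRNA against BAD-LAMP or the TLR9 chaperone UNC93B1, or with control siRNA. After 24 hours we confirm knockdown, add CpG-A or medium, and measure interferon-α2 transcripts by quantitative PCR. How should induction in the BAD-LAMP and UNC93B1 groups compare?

Our PCR counts interferon-α2 templates, whichever pathway produced them, so let's ask what else could contribute. Nucleofection stresses cells, and siRNA can stimulate RNA sensors such as TLR7. But our control receives the same pulse and RNA dose, and we wait 24 hours before stimulating. To mislead us, one pool would need a strong sequence-specific effect. That is unlikely, and would probably show as raised interferon in its medium-only wells.

The gene also lacks introns, so genomic DNA could give us a background that compresses induction, particularly if the CAL-1 response is modest. DNase treatment and a no-RT well cover that, and it wouldn't reverse the ranking.

If BAD-LAMP did nothing, we would see its knockdown track the control while UNC93B1 knockdown still lowered the response. If CpG-A weren't activating TLR9, we would see no UNC93B1-dependent induction at all. We can therefore tell these outcomes apart.

Given our premise, we expect the strongest induction after BAD-LAMP knockdown, an intermediate response with control siRNA, and the weakest after UNC93B1 knockdown, because less TLR9 reaches its signalling endosomes. Some response will probably survive there, since knockdown is partial and existing receptor persists.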